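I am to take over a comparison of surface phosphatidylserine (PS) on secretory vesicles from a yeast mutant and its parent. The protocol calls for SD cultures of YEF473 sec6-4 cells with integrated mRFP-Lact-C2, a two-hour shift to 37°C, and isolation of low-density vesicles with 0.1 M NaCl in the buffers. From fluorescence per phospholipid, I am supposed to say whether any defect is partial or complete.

To call a defect complete, I have to know what complete loss reads, and in SD it is nowhere near zero. Vesicles from cho1Δ cells, which have no way of making PS, keep something like two-thirds of the parent's signal. I could easily describe a total defect as a partial one.

My best move is to change to YPDA, because SD raises the background four- to fivefold. I'll need a viability check after the heat shift before committing. I also need a cho1Δ preparation in every run and medium, with 1 mM ethanolamine if necessary and matching supplements for the other strains.

What if my mutant only works in SD? Then I'll measure the parent with the poorly binding Lact-C2-AAA probe before adjusting anything. If it is about as high as cho1Δ, I can try subtracting the cho1Δ value, though I don't know how accurate that is and the result will be noisier. If the two disagree, I'll give both baselines.

I'll start with the YPDA survival test, and I won't call any defect partial unless the mutant reliably exceeds cho1Δ.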